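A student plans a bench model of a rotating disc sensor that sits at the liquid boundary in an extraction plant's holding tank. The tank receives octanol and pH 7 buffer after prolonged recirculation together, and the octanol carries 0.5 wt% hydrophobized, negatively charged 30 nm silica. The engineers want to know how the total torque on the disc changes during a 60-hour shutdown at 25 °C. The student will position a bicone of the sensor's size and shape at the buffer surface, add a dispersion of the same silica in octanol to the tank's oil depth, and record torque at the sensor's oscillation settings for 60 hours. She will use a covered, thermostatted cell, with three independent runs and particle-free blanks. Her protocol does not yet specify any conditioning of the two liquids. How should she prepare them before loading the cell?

Octanol serves here as the carrier for the silica, but it is also a fair solvent for water, taking up roughly 4 to 5 percent by weight. Water dissolves far less octanol, about half a gram per litre. After prolonged recirculation, the plant's liquids should have largely finished this exchange before shutdown begins. Liquids from fresh bottles would only begin it in the cell, and diffusion through a still layer a centimetre or more deep can take days, much like the measurement itself.

Why would that affect torque? The bicone feels drag from both liquids as well as from the interface, so any change in the oil's viscosity enters the reading. Incoming water can also alter the charge and wetting of the silica, changing how it aggregates and reaches the boundary. There is a further risk that tiny droplets form near the interface during the exchange. Hydrophobized silica can stabilize such droplets, allowing them to build into a layer that resists the disc. The resulting rise in torque would look convincingly like slow ageing of a particle film.

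We might hope that the controls would catch this. However, the blanks contain no silica, so they cannot show an effect that needs both particles and water transfer, and three runs would simply repeat it. The cover and thermostat take care of evaporation and temperature drift, but leave the exchange untouched. Other effects, such as buffer ions screening the particles' charge or octanol adsorbing on their surfaces, also occur in the tank and belong in the model.

The silica's ability to stabilize droplets also sets the order of preparation. Shaking everything together could create a persistent emulsion and remove particles from the oil, leaving its concentration unknown.

She should therefore saturate the particle-free octanol and the actual buffer with each other at 25 °C, stirring them gently together for a day or two and letting them separate until both are clear. She should then disperse the silica at 0.5 wt% in the wet octanol and layer it over the saturated buffer, using the same conditioned liquids for the blanks. How large an error fresh liquids would cause is uncertain, but we can be confident that this preparation better represents the tank.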